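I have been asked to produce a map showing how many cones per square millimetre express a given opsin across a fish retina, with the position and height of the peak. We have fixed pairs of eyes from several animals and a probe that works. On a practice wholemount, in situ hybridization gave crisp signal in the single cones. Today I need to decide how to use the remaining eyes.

Crisp signal only tells me about the cells that survived. Hybridization appears to strip off photoreceptors, so counting label could lower my densities and, if loss is patchy, move the peak. I will hybridize one eye per fish just to establish identity, checking against brightfield in every region that the label belongs to single cones and marks virtually all of them. If so, I will count single cones by shape in the fixed, unhybridized partner and divide by frame area. No general correction factor exists, so I will compare the eyes regionally to measure my own shortfall.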